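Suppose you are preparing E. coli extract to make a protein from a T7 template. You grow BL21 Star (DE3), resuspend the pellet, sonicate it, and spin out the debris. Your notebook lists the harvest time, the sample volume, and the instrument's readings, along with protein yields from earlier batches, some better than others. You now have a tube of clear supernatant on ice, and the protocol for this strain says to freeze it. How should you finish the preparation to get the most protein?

Divide the joules delivered by the milliliters you sonicated, and let that dose guide what you do next. About 270 J/ml is low, 540 is optimal, and 1,070 is excessive. Those landmarks assume 1 ml portions on ice, 1.3 ml of buffer per gram of cells, and a 3 mm probe at 50% amplitude, pulsing ten seconds on and ten off. Other arrangements need their own calibration.

Every lysate gets DTT to 3 mM and a ten-minute spin at 12,000 × g and 4°C. Near the optimum, you can then freeze BL21 Star extract. Near double the optimum, first hold the supernatant at 37°C for an hour, which we call run-off. Repeat the spin and flash-freeze the liquid in aliquots.

Why not simply follow the rule for the strain? That rule assumes well-judged lysis. Excess energy costs activity, and run-off wins some back, even with T7 polymerase. It may clear out nucleic acids and debris released by harsh treatment, but that explanation is untested.

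If you don't know the dose or the strain's habits, split the batch and try both finishes. To build a lasting protocol, combine half, full, and double your expected optimal energy with run-off or none, and with exponential or stationary harvest. That makes twelve extracts. Changing one factor at a time would hide the reversal, because you could discard run-off before ever reaching the dose where it helps.

Assay each in triplicate for twenty hours at 30°C. Measure your own protein's soluble yield, since GFP may favor a different extract. For each energy and harvest, divide yield with run-off by yield without, expecting more than one at the highest dose. Test the energy-by-run-off interaction with ANOVA, and confirm your choice on a fresh preparation.

The evidence is narrow, so trust the direction more than any particular recovery. Your best extract will usually come from optimal sonication and direct freezing.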